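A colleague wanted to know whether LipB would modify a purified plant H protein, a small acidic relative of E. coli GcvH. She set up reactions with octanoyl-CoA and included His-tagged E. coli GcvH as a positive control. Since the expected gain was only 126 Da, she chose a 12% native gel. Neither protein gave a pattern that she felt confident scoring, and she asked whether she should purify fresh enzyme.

The readout should be changed before the enzyme is blamed. Her mass argument excluded the gel that suits her positive control better. On ordinary 12% SDS-PAGE, octanoylated E. coli GcvH forms a distinct band beneath the apo protein. Such small acidic proteins bind SDS poorly, so a tiny mass change does not guarantee a tiny mobility change.

She should repeat the reactions for two hours at 30 °C and stop them directly in SDS loading buffer at 1× final. After adjusting the load and run length to resolve a mixture of apo and endpoint GcvH, she should run the samples beside apo and no-enzyme lanes. An enzyme-dependent lower band in the E. coli control indicates that LipB is working.

The plant protein needs its own check, because the cause of the shift is unproven and other acceptors may behave differently. She should confirm its modification by intact mass, then run modified and unmodified standards on both SDS and native gels before choosing between them. Until then, an unshifted plant band does not show that transfer failed.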